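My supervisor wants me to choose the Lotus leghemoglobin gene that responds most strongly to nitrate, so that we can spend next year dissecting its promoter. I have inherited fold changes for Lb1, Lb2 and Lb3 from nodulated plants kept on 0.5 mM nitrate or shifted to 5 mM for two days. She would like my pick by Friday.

I cannot rank promoters from these ratios, because the reference plants were already receiving nitrate. A brief exposure to 0.5 mM can cut Lb1 transcripts by over half and Lb3 by about a third. The most sensitive gene thus loses the most apparent response, and I could discard our best candidate. How continuous exposure compares is uncertain, so borrowed correction factors won't do.

I'll request time to raise inoculated plants without nitrogen for four weeks, then apply 0, 0.5 or 5 mM nitrate for two days. I'll rank genes by nitrate-free expression divided by expression at each dose.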